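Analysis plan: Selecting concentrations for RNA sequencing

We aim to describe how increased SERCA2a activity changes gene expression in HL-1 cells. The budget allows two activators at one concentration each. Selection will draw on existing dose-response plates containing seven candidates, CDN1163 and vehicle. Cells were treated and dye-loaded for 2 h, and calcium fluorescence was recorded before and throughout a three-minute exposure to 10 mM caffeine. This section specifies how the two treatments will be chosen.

The 2 h exposure to CDN1163 matters here, because it can lengthen half-decay from a few seconds to tens of seconds while raising the peak. Decay in sustained caffeine mainly reflects Na⁺/Ca²⁺ exchange, so this suggests a second action. Choosing treatments to match CDN1163 could lead us to attribute the transcriptional effects of impaired clearance to SERCA2a.

CDN1163 will therefore serve only to verify plate responsiveness. Amplitude will be 100 × ΔF / mean same-plate vehicle ΔF, where ΔF is peak minus baseline. Every well will also receive a half-decay time, measured from peak to baseline + ΔF/2, or a lower bound if that level is not reached.

Concentrations exceeding twice the vehicle half-decay will be ineligible. This threshold is unvalidated and will be reviewed against replicate variation before selection. We will advance the two candidates with the highest eligible amplitudes, at those concentrations, subject to confirmation in a cardiac microsome ATPase assay.

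Because the slowing has been characterized under few conditions, we will quantify it on our plates. We will not infer exchanger inhibition from decay alone.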